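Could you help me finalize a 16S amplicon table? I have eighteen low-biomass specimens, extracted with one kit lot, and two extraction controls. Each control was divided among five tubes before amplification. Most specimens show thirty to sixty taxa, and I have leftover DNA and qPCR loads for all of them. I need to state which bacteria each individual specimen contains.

A quick list of everything missing from your controls would credit these specimens with bacteria that came from the kit. Most reagent contaminants are so scarce, around one template per reaction or fewer, that they land in some tubes and miss others. Even ten control reactions will not catch them all.

1. Confirm that your control replicates share a dominant contaminant, since the cutoffs depend on this.
2. Discard clusters below 50 reads, and note each control's top five contaminants.
3. Within each specimen, find the most abundant of those contaminants. Its share of that specimen's reads is C.
4. Accept taxa exceeding C. Label those from 0.2 × C to C "likely present" only if no control contains them. Omit the rest.

With C at 10%, for instance, a taxon at 1.5% goes unreported despite never appearing in a control. Expect to lose some real but scarce organisms this way.

For specimens lacking a consistent dominant contaminant, consult your qPCR. A substantial load supports the profile. A low load calls for replicate PCRs from your leftover DNA, keeping only reproducible taxa unexplained by the controls.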